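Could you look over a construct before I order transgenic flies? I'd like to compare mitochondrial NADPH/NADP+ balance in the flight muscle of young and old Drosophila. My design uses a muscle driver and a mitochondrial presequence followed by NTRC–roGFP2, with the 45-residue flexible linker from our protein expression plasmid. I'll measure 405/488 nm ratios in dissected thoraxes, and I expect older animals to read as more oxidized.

Make the 30-residue linker your lead design. Your current version fails to accumulate in human mitochondria and plant chloroplasts, and in human cells it lights up the cytosol instead. The shorter sensor reaches both organelles, with essentially the same NADPH response in vitro. That is a reason to check in flies: express both lengths from one vector with one presequence, and image flight muscle against a mitochondrial marker. Should neither localize, try further shortening before a new linker composition or presequence. Start the aging cohorts with a line whose signal is demonstrably mitochondrial.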